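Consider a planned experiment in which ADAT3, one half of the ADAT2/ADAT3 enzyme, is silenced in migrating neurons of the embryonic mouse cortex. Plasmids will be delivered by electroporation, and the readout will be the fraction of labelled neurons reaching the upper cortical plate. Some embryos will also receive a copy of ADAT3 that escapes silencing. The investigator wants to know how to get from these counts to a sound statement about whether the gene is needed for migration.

Start from what produces the counts. Normal positioning requires catalytic activity, and activity requires assembled enzyme. Knockdown removes that activity and lowers the upper-plate fraction by approximately one fifth.

Each enzyme needs both subunits, so the amount of complex cannot exceed the usable supply of the scarcer one. If, as seems likely, available ADAT2 sets that ceiling during rescue, extra ADAT3 cannot raise it. In these neurons, resistant ADAT3 alone does leave the defect in place, while adding active ADAT2 with it restores positioning. Persistent misplacement after a single add-back thus cannot distinguish an off-target effect from an inadequate rescue.

The design follows. Express both subunits from neuronal promoters, and titrate ADAT3 with ADAT2 present. Measure the deficit by comparing a non-targeting control with knockdown plus empty vector. Measure recovery with ADAT3, ADAT2 and the pair, each added to the knockdown. Test ADAT2 and the pair without knockdown for effects of excess protein. Score before birth, as delays can later disappear.

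Base the statement about the gene on recovery with the pair.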